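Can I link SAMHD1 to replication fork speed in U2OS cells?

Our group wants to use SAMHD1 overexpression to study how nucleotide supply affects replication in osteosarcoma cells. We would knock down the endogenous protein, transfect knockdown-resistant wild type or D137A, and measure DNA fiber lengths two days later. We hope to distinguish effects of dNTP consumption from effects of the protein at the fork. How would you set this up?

The standard shortcut is to treat D137A as inactive because the purified protein reportedly fails to tetramerize and hydrolyze dNTPs properly, but that doesn't establish what it does to a cellular pool. In cycling 293T cells with SAMHD1 knocked down, overexpressing it reduces dNTPs to a level between empty vector and wild type. That outcome isn't uniform between labs, and for U2OS it is a reason to measure. Should it happen in your cells, short fibers with both proteins could send you after a fork mechanism when both had simply lowered the nucleotide supply.

1. Make the catalytic mutant D207N in the same knockdown-resistant backbone. It leaves the pool undepleted in the 293T system and is the better hydrolase-dead control.
2. Confirm the knockdown, then transfect empty vector, wild type, D137A and D207N into cultures at matched density. Do three independent experiments.
3. At 48 hours, extract nucleotides and quantify dATP per cell. Save part of each sample for a SAMHD1 blot, so that weak expression isn't mistaken for inactivity.
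4. Examine the controls first. Wild type must lower dATP, and D207N must be level with vector. If either fails, troubleshoot before interpreting D137A.
5. If D137A lowers dATP, analyze it as a depleting variant. If it is level with vector and about as abundant as wild type, abandon the expectation of partial depletion for your U2OS conditions.
6. Label and measure fibers in sister wells. Variants with similar pools can differ in other functions, so dATP cannot substitute for fork speed.

Whichever way step 5 comes out, make wild type versus D207N the main comparison in your fiber experiment.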